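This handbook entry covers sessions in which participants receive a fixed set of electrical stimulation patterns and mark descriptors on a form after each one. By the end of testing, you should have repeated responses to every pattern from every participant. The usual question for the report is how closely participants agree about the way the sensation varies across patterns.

A quick word-by-word correlation can badly understate agreement, because participants mark different words for the same change. Baseline subtraction leaves those changes in different columns.

1. Tabulate each participant's pattern-by-word proportions from perceived trials, since only those describe a sensation.
2. Calculate Euclidean distances between rows within each table, because distance registers change whichever words carry it.
3. Keep each pair once and drop the diagonal, whose zeros inflate agreement.
4. Correlate these distances between every two participants and average. This measures agreement on which patterns differ, although the sensations themselves need not match.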